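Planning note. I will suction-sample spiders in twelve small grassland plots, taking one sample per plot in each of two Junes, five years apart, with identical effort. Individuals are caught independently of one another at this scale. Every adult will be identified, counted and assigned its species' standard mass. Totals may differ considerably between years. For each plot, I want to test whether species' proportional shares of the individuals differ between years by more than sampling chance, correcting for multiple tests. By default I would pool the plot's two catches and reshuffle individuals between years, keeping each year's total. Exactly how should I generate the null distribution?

The null hypothesis for one plot is that a captured adult has the same probability of belonging to each species in both years. With independent captures, each year's counts are multinomial given that year's total. Conditioning also on the pooled species counts removes the unknown proportions and makes every allocation of individuals to years equally likely. This is exactly the distribution that reshuffling generates.

Aggregation would invalidate this by making individuals the wrong unit to shuffle, but independence is given. Unequal totals do no harm, because every shuffle preserves them and so reproduces the greater noise of the smaller catch. Standard masses are irrelevant, since the question concerns shares of individuals. Rare species undermine the chi-squared approximation, but not a permutation distribution. Finally, one sample per year suffices for a comparison against sampling chance, although a difference between two Junes would not establish a five-year trend.

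For a plot with totals n1 and n2, list all n1 + n2 adults by species. Draw n1 at random without replacement for the first year and assign the remainder to the second. Compute a statistic chosen in advance, such as Pearson's chi-squared on the species-by-year count table, omitting species absent from both catches. Repeat this 99,999 times. If b shuffles give a value at least as large as the observed one, the p-value is (b + 1)/100,000.

Repeat separately for each plot and apply Holm's correction to the twelve p-values, which remains valid even if plots are correlated through shared weather. Its strictest threshold at a familywise level of 0.05 is about 0.0042, comfortably resolved by this many shuffles.

Under the stated sampling, the default reshuffle carries no excess risk of false positives and should be used as planned.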